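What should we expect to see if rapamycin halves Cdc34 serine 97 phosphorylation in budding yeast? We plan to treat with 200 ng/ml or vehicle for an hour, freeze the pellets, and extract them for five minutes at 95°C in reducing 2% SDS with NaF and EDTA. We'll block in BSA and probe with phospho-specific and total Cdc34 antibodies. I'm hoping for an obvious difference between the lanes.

Your prediction assumes that the mark you're measuring comes through sample preparation as well as the protein carrying it. Those two can part company, and when processing pushes a signal below detection in control and treated samples alike, any real difference disappears with it.

So you may well see two good total Cdc34 bands and two empty phospho lanes, whatever rapamycin does. It would be easy to decide that the site is barely used and drop the project.

Extracting cells in hot SDS can erase this particular phospho signal even when NaF and EDTA are included. You couldn't guess that from chemistry, since most phosphoserines survive a short boil, and it isn't established that heat is the culprit.

Before using any drug, take two frozen pellets from one untreated culture. Put one through your protocol. Bead-beat the other in about 300 µl of cold Tris-buffered saline with 1% Triton X-100, 50 mM NaF, 5 mM EDTA and protease inhibitors, for three one-minute bursts with cooling between. Aim for 5 µg of protein per µl, add loading buffer without heating, and blot 50 µg of each together. I'd expect the band in the bead extract. If it's there and proves specific, prepare both rapamycin and vehicle samples that way and compare their phospho-to-total ratios.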